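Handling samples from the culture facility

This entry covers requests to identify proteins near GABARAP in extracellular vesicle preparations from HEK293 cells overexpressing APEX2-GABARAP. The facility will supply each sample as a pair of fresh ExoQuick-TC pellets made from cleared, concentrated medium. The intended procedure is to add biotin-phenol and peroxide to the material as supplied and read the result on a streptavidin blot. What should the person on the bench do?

Label the samples as they arrive. Vesicles from these cells go without detectable biotinylation when the reagents are added to conditioned medium on the dish. The facility's samples are pellets, already concentrated and separated from the cells and most of the medium, so both suspected causes, dilution and consumption of reagents or radicals, are dealt with. Such pellets give a visible signal.

1. Cover both pellets with biotin-phenol at the standard live-cell dose and incubate for the usual time. Pipette down the tube wall so that they stay intact.
2. Add H2O2 to one tube for the standard pulse, because peroxide starts the reaction. The other tube is the routine no-peroxide control.
3. Quench both without disturbing the pellets, so that labelling stops before lysis.
4. Lyse in RIPA buffer to release the proteins.
5. Blot equal loads with streptavidin-HRP, along with the normal probes for the fusion, Alix, CD81 and calnexin, which show what the preparation contains.

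Report the extra streptavidin signal in the peroxide lane as APEX2 labelling of the preparation.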